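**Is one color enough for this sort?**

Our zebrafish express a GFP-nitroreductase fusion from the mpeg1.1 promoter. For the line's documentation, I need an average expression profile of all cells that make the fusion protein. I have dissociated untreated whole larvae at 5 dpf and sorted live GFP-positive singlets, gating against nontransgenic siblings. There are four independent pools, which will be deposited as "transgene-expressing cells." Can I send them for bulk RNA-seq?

**Best answer:** A hasty decision to purify these further would give you the wrong profile, because it would discard cells that make your fusion protein.

The familiar worry applies when someone reports this kind of sample as macrophages. Even at 5 dpf, *mpeg1.1* is transcribed by metaphocytes, dendritic-like cells, NK-like cells and neutrophils too. Their fluorescence is real, so neither an autofluorescence gate nor a second pass through the cytometer reveals them. A macrophage claim then needs other evidence, such as a validated second reporter.

You, however, want every cell that makes the fusion, and GFP is part of that very protein. Your gate directly measures the property that defines your population. A neutrophil expressing the construct belongs in the tube as much as a macrophage does.

Go ahead with the single-color samples. Confirm that the same gates were used for all four pools, check RNA integrity, and prepare the libraries together. Record the stage, dissociation conditions and GFP threshold, and deposit the data under the label you have chosen.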